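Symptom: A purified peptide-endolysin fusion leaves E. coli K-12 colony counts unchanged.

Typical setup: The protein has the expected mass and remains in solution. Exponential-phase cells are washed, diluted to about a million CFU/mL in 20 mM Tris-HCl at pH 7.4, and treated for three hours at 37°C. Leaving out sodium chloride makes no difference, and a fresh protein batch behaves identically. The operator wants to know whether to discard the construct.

Possible cause: Killing can depend sharply on buffer identity and pH, even without salt. Fresh protein in the same buffer cannot reveal this.

Action: Prepare four suspensions, using 20 mM HEPES or Tris at pH 7.4 or 8.0. Set pH warm, since Tris loses about 0.03 units per degree Celsius. Give each its own storage buffer control. Sample at 0, 1, 3, 6 and 12 hours, neutralize, and plate. Score log10(control CFU/treated CFU), ignoring conditions where controls die. Discard only constructs that fail throughout. A reproducible one-log reduction establishes conditional activity.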